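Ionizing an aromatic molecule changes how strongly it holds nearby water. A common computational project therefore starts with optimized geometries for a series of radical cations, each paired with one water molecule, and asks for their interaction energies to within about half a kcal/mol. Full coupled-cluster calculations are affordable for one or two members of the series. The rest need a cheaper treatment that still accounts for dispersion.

Most people would first run HFLD, which adds local coupled-cluster dispersion to Hartree–Fock, and take every term from one spin-pure determinant. However, only the dispersion step requires a restricted determinant. Dispersion hardly changes with the reference, whereas the Hartree–Fock term does, and for these complexes a restricted reference energy can add several tenths of a kcal/mol of error. Take that term from unrestricted Hartree–Fock (UHF).

1. Run UHF on the complex and on each fragment, keeping the geometry and full basis of the complex for the counterpoise correction.
2. Build quasi-restricted orbitals (QROs) from the UHF solution and compute the HFLD dispersion energy, E_disp. Use TightPNO with TCutPNO = 10⁻⁸.
3. Form ΔE_int = E_UHF(complex) − ΣE_UHF(fragments) + E_disp. Make sure that you have copied the UHF energies, since the output may also contain QRO energies.
4. Extrapolate from aug-cc-pVTZ and aug-cc-pVQZ, checking that the virtual orbitals localize properly in delocalized systems. Do not extrapolate the pair natural orbital space, because convergence is not smooth.
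5. Inspect ⟨S²⟩ for the complex and the radical. A pure doublet gives 0.75, and a deviation above roughly 0.2 is a warning, though not a calibrated cutoff. If you find strong contamination, also compute the QRO and restricted open-shell (ROHF) totals, which may then be more accurate.
6. Check a representative complex against canonical or DLPNO-CCSD(T), especially if the references disagree.
7. If you suspect correlation-driven charge transfer, as in a hemibond, run a local energy decomposition of the DLPNO-CCSD(T) result. A large nondispersive term means that you need the full method, because HFLD can underbind by several kcal/mol with any reference.

Do not let MP2 choose the reference for you. UHF can perform badly in MP2 and well in HFLD for the same complex. Spin polarization may explain its advantage, but the cause is unsettled, and for other radicals the three references perform about equally on average.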